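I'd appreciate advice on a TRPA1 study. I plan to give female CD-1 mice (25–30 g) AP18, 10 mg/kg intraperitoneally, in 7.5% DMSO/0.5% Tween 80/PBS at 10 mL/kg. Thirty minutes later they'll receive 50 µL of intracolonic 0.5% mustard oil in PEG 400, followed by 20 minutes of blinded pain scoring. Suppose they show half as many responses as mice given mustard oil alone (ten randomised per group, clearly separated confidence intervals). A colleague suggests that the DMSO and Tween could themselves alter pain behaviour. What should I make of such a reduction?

Your comparison mice receive no vehicle, so the amounts injected are what matter. At 10 mL/kg, each treated mouse gets about 20 µL of DMSO, roughly 0.8 g/kg, and about 50 mg/kg of Tween 80, diluted in 0.25–0.3 mL. This is an ordinary, generally well-tolerated intraperitoneal vehicle.

To explain your result, it would have to halve the response to a strong visceral irritant. DMSO can dull pain, but marked systemic analgesia or sedation generally takes doses of grams per kilogram, above yours, and this much Tween is unlikely to contribute appreciably. Any abdominal irritation remaining after 30 minutes would tend to add licking and stretching, making AP18 look less effective.

I would read the halving as AP18 reducing mustard-oil-evoked pain behaviour, consistent with its blocking TRPA1, which mustard oil activates. Giving the comparison mice the same vehicle injection needs no extra animals and will make the effect size cleaner, and I would expect the reduction to remain.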